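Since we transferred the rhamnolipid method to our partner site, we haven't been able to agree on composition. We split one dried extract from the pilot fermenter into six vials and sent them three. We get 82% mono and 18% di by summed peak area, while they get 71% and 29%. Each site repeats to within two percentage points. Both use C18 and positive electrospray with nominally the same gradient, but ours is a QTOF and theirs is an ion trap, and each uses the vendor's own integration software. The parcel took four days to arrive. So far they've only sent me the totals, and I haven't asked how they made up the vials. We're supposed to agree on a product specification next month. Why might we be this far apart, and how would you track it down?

My best bet is that the two instruments respond differently to mono and di. Uncorrected area percentages aren't composition, and your mono-to-di ratios, 4.6 and 2.4, differ by less than twofold, which is quite plausible between a QTOF and a trap. Ammonium and sodium adduct proportions, transmission tuning and saturation all matter, and a harsh source strips rhamnose from di. Neither result is necessarily right.

Next comes data processing, as you may be summing different congeners or adducts, or dropping different small peaks. Third is sample preparation, because a sticky extract can dissolve incompletely, and a watery diluent can lose the more hydrophobic mono. Uneven splitting is possible if the solid was scraped into vials, though agreement across all three at each site would argue against it. Four days in transit is unlikely to harm dry rhamnolipid.

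Ask now for their raw files, peak table, source settings and exactly how they made up the vials. Convert both datasets to mzML and process them in one program, such as Skyline, with identical congeners, adducts and integration rules. Count each congener only at its own retention time, since mono ions exactly under a di peak, and possibly weak di ions under a mono peak, can be made in the source. If the gap closes, it was processing.

Otherwise, dissolve one vial completely in methanol and have both sites run aliquots of that solution at three dilutions spanning a hundredfold, alongside their own preparation. Agreement on the shared solution alone points to preparation or the vials. A ratio that changes with dilution indicates saturation or suppression, so work more dilute. A steady offset indicates instrument response.

Order purified mono and di standards of known content today, since you'll need them whatever the cause. Calibrate each separately at both sites, ideally in negative mode where the ions are simpler, and check with a blind weighed mixture. Write the specification in calibrated mass percent for named congeners, with a shared reference sample and limits that allow for between-site variation. If you still disagree, use HPLC with charged aerosol detection at one laboratory as the referee method.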